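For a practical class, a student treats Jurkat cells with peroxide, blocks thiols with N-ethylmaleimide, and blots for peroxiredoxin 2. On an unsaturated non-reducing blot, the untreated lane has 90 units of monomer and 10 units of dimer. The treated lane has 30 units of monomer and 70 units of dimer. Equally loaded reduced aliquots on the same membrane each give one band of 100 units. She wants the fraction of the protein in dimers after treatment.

Such patterns arise when oxidation joins subunits through disulfides, which survive SDS and slow migration unless a reductant breaks them.

**1. When can a fading monomer band exaggerate complex formation?**

It can do so when a reversible modification hides monomer from the antibody. The warning sign is that upper bands gain much less than the monomer loses, although reduction restores everything. That situation calls for a diagonal gel, in which proteins are separated first and reduced afterwards.

**2. Is there any such sign here?**

No. The monomer loses 60 units and the dimer gains 60. Both non-reducing lanes total 100 units, matching the reduced aliquots. There is no missing signal for hidden monomer to explain, so ordinary densitometry is appropriate and a second gel is unnecessary.

**3. What should the student report?**

She should divide dimer signal by total lane signal: 70/(70 + 30). About 70% of the protein is in disulfide-linked dimers after treatment, compared with about 10% beforehand. Independent repeats would show how precise these estimates are.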